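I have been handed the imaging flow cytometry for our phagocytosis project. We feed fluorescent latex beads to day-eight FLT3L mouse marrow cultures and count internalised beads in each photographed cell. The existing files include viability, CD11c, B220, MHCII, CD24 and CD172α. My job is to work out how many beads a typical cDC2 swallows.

A quick spot count would give cDC2s credit for beads eaten by other cells. The images tell me a bead is inside, but identity still comes from my gate, and perhaps half of the MHCII-high CD24-low CD172α+ events could be DC-lineage precursors. Those are much keener eaters, though poor at priming T cells.

Could I tighten MHCII or add Zbtb46? No, the precursors express both. Choosing CD83-negative cells would actually enrich them.

So I need a new run with CD115 and CX3CR1, plus CD83. After bead feeding I'll keep everything cold, since CD115 is easily lost, and draw boundaries from fluorescence-minus-one tubes. Within the old gate, double negatives are my cDC2s, which I'll split by CD83 into mature and immature. Double positives get their own bead count. Each subset needs a 4°C control, and I'll measure its frequency because our cultures may differ from other people's.

If the cDC2 count comes out low, that is expected. I can confirm function by sorting matching fractions for OT-II priming. The old files can only describe "cDC2-gated cells".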